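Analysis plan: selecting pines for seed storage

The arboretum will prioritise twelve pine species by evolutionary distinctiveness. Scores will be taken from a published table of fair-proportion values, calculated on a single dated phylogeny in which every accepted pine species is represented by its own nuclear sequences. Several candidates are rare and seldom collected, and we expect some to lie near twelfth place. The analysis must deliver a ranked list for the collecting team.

Rank all species together by their published scores and select the highest twelve. Each score is the sum, from root to tip, of branch length divided by the number of descendant species, and all were calculated on the same basis.

Extra work would be needed if species missing from the phylogeny had received imputed scores that could affect selection. Such scores can be too high or too low depending on the method, and because results differ between labs, they need checking in the clade concerned, by recalculation on complete dated trees or against independent evidence. In this table, every accepted pine is placed from its own sequences on one dated tree. That includes the rare species near the cutoff, so no place depends on imputation.

We will reconcile the table's names with our accession records, sort in descending order, and resolve exact ties in favour of the species with less seed already stored. The twelve names, their scores and the source citation will then go directly to the collecting team.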